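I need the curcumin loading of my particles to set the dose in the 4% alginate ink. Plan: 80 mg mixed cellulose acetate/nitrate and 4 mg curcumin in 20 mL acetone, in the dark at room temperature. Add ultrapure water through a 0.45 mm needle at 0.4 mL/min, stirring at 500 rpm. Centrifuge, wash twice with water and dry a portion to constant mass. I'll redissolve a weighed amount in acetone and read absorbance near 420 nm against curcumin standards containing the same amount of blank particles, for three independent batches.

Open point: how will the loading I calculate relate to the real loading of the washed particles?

The calculated loading is the curcumin mass found by absorbance divided by the dry mass of particles dissolved. Weighing after washing means that polymer or curcumin lost to the supernatant is already accounted for, and drying to constant mass keeps water out of the denominator.

Could acetone and water strip ester groups and leave a different material, changing its mass or stopping it from redissolving? Appreciable deacetylation or denitration needs acid, base or prolonged heating. Acetone is an ordinary solvent for these esters, and a few hours with near-neutral water at room temperature will cause negligible hydrolysis. The precipitation is a physical change, so the particles remain cellulose acetate/nitrate.

They will therefore redissolve in acetone and release their curcumin. The standards share the solvent and polymer content, which accounts for background near 420 nm. Dilute samples and standards alike into the linear range.

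The feed ratio is 4/84, or about 4.8% by mass, and the measured value will probably be lower because some curcumin stays in the aqueous acetone. That difference is a real loss during preparation.

The calculated loading should match the real loading of the washed particles within weighing and absorbance error. Report the mean and standard deviation of the three batches, and divide the desired curcumin dose by the measured mass fraction to get the dry particle mass for the ink.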